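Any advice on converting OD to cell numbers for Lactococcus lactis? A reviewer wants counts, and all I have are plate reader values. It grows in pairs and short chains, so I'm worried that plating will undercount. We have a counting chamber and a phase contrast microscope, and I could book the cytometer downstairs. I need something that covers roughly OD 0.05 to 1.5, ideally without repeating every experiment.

Make one calibration curve with the counting chamber and apply it to your existing readings. Phase contrast lets you count individual cocci, whereas both plating and cytometry score a chain as one.

Grow three independent cultures in your usual medium and sample each at six to eight ODs from 0.05 to 1.5. Read them exactly as before, with the same plate type, volume, wavelength and blank. Sample as they grow, because cell size changes with growth phase, and fix aliquots in 2% formaldehyde so you can count later.

Dilute to about five to ten cells per small square and count at least 400 cells per sample, across two fillings. Use a consistent rule for dividing cells, such as counting two once the constriction is clear. Check that your chamber is the shallow bacterial type, usually 0.02 mm, since a standard haemocytometer needs long settling and is awkward to focus through.

Plot cells per mL against blanked OD, fitting a curve if the upper end bends. Spot check any strain or treatment that might alter cell size, and report the values as estimated total cells with the calibration in the supplement.

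If the reviewer wants viable counts, plate the same samples before fixing and report CFU alongside mean chain length.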